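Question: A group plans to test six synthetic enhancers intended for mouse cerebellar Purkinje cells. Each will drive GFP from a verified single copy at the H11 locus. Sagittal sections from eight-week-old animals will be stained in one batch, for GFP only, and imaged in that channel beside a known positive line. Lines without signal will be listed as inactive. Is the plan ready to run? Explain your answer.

Model answer: Most readers would ask about position effects, but all six constructs occupy one locus as single copies, so insertion differences won't explain differences between them.

The weaker point is that nothing records the responding cells except the response itself. Wherever this is so, a sample that has lost its responders is indistinguishable from one whose responders are quiet, and adding more samples only repeats the ambiguity.

Here, a line whose Purkinje cells had degenerated, failed to form or changed identity could be listed as carrying an inactive enhancer. The group might abandon a functional design and miss a cerebellar defect. Nothing establishes that these mouse lines will be affected, so this is a suspicion to check. However, verified inserts, the common locus and the positive line cannot dismiss it, since none examines the cells of a negative animal.

The plan needs an independent cell marker before any line is called inactive. Co-stain for calbindin, using a fluorophore well separated from that used for GFP, and examine matched cerebellar regions in several age-matched mice per line. Use control sections to define the normal Purkinje layer. A silent enhancer should leave a normal row of calbindin-positive cells without GFP. If calbindin is absent even from other brain regions that normally express it, repeat the stain. If both signals are missing specifically from the Purkinje layer, follow up with a nuclear stain and a second marker, and report the line separately as inconclusive.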